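A quick look at X-ray scattering from muscle in Technovit 9100 resin might suggest that the tissue lacks collagen. In fact embedding can erase collagen's peaks, by a mechanism still unknown, while processing compresses the muscle's filament lattice. Scanning more blocks prepared in that way would not recover the native pattern.

Replication cannot average away a change that the preparation introduces each time.

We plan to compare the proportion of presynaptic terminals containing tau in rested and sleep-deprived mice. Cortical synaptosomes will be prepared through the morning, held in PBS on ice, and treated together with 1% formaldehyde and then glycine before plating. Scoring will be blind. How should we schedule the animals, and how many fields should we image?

Every replicate here also passes through one treatment capable of rearranging it. Where embedding makes something seem absent, fixation could make tau seem present, by attaching a tau-bearing fragment to a negative terminal. More fields would only make the inflated proportion more precise.

Suspended synaptosomes clump in formaldehyde even when exposure is short and cold, probably because glycine cannot fully quench it. They also aggregate while waiting unfixed. Settle the preparation before the numbers.

1. Schedule small batches containing both groups, with prompt fixation and minimal pelleting.
2. Replace formaldehyde with the crosslinker EGS, at 2–2.5 mM in PBS for ten minutes.
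3. Quench in 50 mM glycine for thirty minutes at 4°C.
4. Let the negatively charged particles attach to polylysine glass for one hour, without centrifuging.
5. Include separately dyed aliquots, mixed before processing, and score double positives.
6. Once these are rare, use the pilot's variation to set animal and field numbers.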